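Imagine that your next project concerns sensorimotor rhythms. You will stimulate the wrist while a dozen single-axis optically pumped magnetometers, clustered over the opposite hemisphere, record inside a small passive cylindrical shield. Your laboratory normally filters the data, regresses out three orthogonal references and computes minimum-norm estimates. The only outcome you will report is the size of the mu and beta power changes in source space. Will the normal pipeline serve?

Yes, it will, and I want you to see why.

This equipment might remind you of first-order homogeneous field correction, which removes whatever appears uniform across the sensors. It matters when your target is the N20m, the early evoked response. There it cuts sensor amplitude roughly in half but generally improves signal-to-noise ratio, even after reference regression. For that target, you would process the data both ways and keep the correction if the ratio generally rose and peaked in plausible places.

Now look at what this project reports. You need only the size of mu and beta modulation at the source. The correction shrinks that modulation at the sensors, but in minimum-norm estimates it appears the same either way. Nor has the N20m's gain in signal-to-noise ratio been established for these rhythms. You therefore have no particular reason to add the step.

So work as you normally would. First, notch out the mains and band-pass the recording, for which 3 to 150 hertz is suitable. Remove bad channels and regress out the three references. Next, cut epochs that cover both a prestimulus baseline and the changes you want to follow, and reject those with artefacts.

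Then apply your minimum-norm inverse to the individual trials. Calculate mu and beta power over time in your sensorimotor region, and only then average across trials. The order matters, because averaging waveforms first would cancel activity that is not phase-locked to the stimulus.

Finally, for each band, subtract baseline power from power in your window of interest, divide by baseline power and multiply by one hundred. That gives each person's percentage change, which you can summarise across the group.

For this project, keep the normal pipeline, leave the correction out, and say so in your methods.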